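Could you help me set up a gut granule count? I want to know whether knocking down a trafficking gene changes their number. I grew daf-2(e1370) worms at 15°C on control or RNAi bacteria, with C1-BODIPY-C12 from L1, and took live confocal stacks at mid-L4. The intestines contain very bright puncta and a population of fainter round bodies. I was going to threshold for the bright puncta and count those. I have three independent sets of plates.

Your approach suits these animals. Reading bright puncta as gut granules goes wrong in newly formed daf-2 dauers, where the bright structures are mostly lipid droplets. Your worms carry daf-2, but they grew at 15°C and were imaged as L4s. At that stage the dye labels gut granules strongly and droplets weakly, so go ahead with the threshold.

1. Use vulval morphology to keep the comparison within mid-L4. RNAi can slow development, so equal time on the plate may not mean equal stage.
2. Check that laser power, gain and slice spacing match across the stacks. Make sure that saturation has not merged neighbouring puncta.
3. Hide the treatment names and outline the same intestinal region in each worm, such as the first two intestinal rings. Record its volume.
4. Subtract background in the same way throughout. On a few control stacks, choose a threshold that retains the bright puncta and leaves out the faint bodies, which are probably droplets. Apply it to both treatments from that imaging session.
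5. Segment in three dimensions so that a granule spanning several slices is counted once. Split touching objects with a watershed, and inspect some overlays by eye.
6. Export the count, count per unit volume, and median punctum size and intensity for each worm. Intensity is useful because a knockdown that reduces dye uptake could push granules below your threshold without changing their number.
7. Compare treatments using one value per worm for each measure, accounting for plate set in the analysis. Plot the three sets separately to see whether the effect is consistent.

In the methods, describe the objects as brightly labelled gut granules in live mid-L4 larvae fed C1-BODIPY-C12 from L1. Include the growth temperature and how you chose the threshold. You can start with the stacks you already have.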